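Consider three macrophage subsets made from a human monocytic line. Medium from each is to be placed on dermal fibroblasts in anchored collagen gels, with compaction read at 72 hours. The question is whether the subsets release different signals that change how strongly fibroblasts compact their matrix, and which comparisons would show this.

Start with what each medium contains.

Early medium (0–24 hours) = base + polarising agents + early secretions.

Late medium (24–48 hours, after washout) = base + late secretions.

For at least one such line, early medium orders compaction M1 < M2a < M2c, while late medium gives no clear order. Since late medium excludes early secretions, a tie there cannot show that the subsets are equivalent. Both collections are needed.

Early medium, however, changes two terms together, and LPS plus IFN-γ affects compaction on its own. We therefore need base + agents, incubated for 24 hours without cells, as well as base alone. Serum increases compaction, so it must be constant.

If early medium differs from base + agents, carryover alone is insufficient, but secretions might still act only alongside the agents. Testing that requires base + early secretions, which we approximate by mixing measured factors at their mean concentrations across three batches.

Hence, choose late medium if it separates the subsets, and build the mixtures if only early medium does and the agents cannot reproduce its effect.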